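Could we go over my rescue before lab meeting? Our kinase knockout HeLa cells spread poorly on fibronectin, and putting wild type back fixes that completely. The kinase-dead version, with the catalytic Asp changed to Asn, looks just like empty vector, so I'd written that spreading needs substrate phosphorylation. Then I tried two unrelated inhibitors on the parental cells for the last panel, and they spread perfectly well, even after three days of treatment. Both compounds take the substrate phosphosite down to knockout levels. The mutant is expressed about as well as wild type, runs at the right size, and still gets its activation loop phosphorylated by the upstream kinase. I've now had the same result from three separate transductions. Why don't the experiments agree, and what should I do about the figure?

My best bet is that spreading needs the protein but not its activity, and your mutation also disrupts a binding function. Normal expression and activation loop phosphorylation don't establish normal conformation or partner binding. Even Asp to Asn can greatly weaken ATP binding, which may change the shape that partners recognize. This may not hold for your kinase, so check by titrating ATP against purified mutant and wild type.

First, check that the inhibitors were present during detachment and replating, since activity can rebound within minutes. Blot the spreading cells, ideally for a second substrate too, to catch residual activity.

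Then try two different inactive mutants, such as His and Ala at the same Asp, favoring whichever best retains ATP binding. Rescue by either would show that catalysis is dispensable. If both fail, compare localization and partner binding with inhibited wild type.

Keep the inhibitor panel and drop the phosphorylation claim. I'd write, "Spreading requires the protein and is not restored by the Asp-to-Asn mutant, but is insensitive to kinase inhibition."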